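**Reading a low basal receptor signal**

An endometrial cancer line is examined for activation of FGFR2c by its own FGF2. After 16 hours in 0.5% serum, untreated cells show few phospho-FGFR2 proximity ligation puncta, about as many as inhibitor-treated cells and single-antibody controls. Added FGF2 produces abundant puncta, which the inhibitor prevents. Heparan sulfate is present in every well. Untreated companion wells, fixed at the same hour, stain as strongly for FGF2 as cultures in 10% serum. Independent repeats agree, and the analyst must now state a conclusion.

Look first at the FGF2 staining in the two media, because it determines whether the negative can be trusted. Overnight starvation conceals an autocrine loop when it depletes the cells' own ligand, and a response to added FGF2 cannot exclude that possibility. Such cells must be tested in 10% serum. Here the staining is undiminished, so the ordinary reading applies and low serum remains a suitable, cleaner condition.

Calculate puncta divided by nuclei for each well and summarize across the independent repeats. Compare untreated cells with the inhibitor and single-antibody controls. Their agreement indicates no measurable basal activity, while the blocked response to added ligand shows that receptor, drug and assay all work. Report that the line contains FGF2 and has responsive receptors, but shows no detectable autocrine activation under these conditions.

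Evidence for masking by starvation comes from just one endometrial line, and laboratories working with other cells report differing outcomes. Check ligand and phosphorylation in both media when taking up another line. This experiment needs no redesign.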